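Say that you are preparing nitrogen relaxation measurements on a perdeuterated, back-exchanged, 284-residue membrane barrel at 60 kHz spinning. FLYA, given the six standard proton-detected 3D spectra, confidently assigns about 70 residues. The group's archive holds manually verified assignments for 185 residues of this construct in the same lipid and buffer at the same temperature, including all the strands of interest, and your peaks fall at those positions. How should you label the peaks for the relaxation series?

**Diagnosis.** Use the archived assignments. Low automated coverage matters when a barrel of this size has to be assigned from scratch. The six standard spectra can then leave FLYA with only about a quarter of the sequence, and one plans for a 4D CO/CA pair or a 3D nitrogen-linking pair to roughly double that. Here, verified assignments already exist for the same construct under the same conditions, and the peaks match. The sequential work has been done, and the count from the new FLYA run does not limit how many peaks you can label.

**Procedure.**

1. Load the archived shift table into your analysis program, keeping its residue numbering.
2. Generate an amide peak list from the proton and nitrogen shifts. If the relaxation series will use a 3D readout, include the corresponding CA or CO shifts.
3. Place the list on the current spectrum, and transfer each label to its matching peak.
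4. Select the peaks in the strands of interest that are resolved well enough to give individual intensities, as for any relaxation experiment.
5. Record the series of relaxation delays at the same sample temperature and spinning rate, and process every point identically.
6. Extract the intensities with the transferred list. Fit each decay in the usual way, using I(t) = I(0) exp(−Rt) for a single exponential, where t is the delay and R is the rate.
7. Report the rates by residue, and give the archived table as the source of the assignments.

**Resolution.** Additional linking spectra would spend instrument time establishing identities that you already know, and there is no reason to rerun FLYA. Transfer the labels and give the remaining time to the relaxation series.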